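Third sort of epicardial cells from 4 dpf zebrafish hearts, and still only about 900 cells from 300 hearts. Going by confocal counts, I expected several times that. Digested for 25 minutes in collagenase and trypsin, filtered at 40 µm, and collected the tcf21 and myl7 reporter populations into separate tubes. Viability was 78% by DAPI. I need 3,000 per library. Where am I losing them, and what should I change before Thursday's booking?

My best bet is incomplete digestion, with epicardial cells staying on fragments that the filter catches or on myocytes that your gates exclude.

Before Thursday, digest 30 hearts and check the strainer and filtrate under fluorescence. If tcf21-positive fragments remain, triturate every five minutes until they disperse. Also reopen your sort files. Many reporter-positive doublets call for the same fix, whereas tcf21 cells concentrated in the DAPI-positive gate mean you should reduce the trypsin.

Look for discarded double-positive singlets too, since some ventricular epicardial cells show weak myl7:mCherry-CAAX signal at 4 dpf. Your line may differ, so check single confocal sections. If the double positives are epicardial, include them in your tcf21 gate.

If those look fine, suspect handling. Coat plastics with 1% BSA, rinse the strainer, spin only once (300 g, five minutes), and sort straight into lysis buffer.

Recovering even half your confocal count would be good going, so fall back on pooling frozen lysates from identically gated sorts or using SMART-Seq, which handles 900 cells comfortably.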